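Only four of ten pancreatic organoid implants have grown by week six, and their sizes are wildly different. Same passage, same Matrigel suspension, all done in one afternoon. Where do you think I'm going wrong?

My best bet is uneven delivery. Organoid fragments settle within minutes, and Matrigel thickens in a warming syringe, so one suspension can give very different doses. Plot size against injection order, since a trend points to settling or gelling.

Next time, use small, uniform fragments, count a dissociated sample, and prepare one aliquot per mouse on ice, mixing just before loading a chilled syringe.

Leakage comes next, especially if failures are scattered. Inject slowly in at least 50% Matrigel, using 20 to 30 µl for pancreas or 100 µl for flank, and wait 30 to 60 seconds before withdrawing.

The line may also just engraft slowly, so watch the negatives until twelve to sixteen weeks. If take stays poor, try a million cells in NSG mice, or implant established tumour pieces.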